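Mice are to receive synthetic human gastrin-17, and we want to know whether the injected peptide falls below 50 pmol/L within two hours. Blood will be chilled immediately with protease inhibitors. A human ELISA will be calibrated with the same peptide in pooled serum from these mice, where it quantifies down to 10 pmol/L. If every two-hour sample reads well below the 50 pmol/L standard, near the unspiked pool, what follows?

Decay in the tube is the obvious concern, but chilling and inhibitors guard against it. The design also resembles a known trap, in which a test tuned to one molecular form gives low totals because it neglects others. In red cells, counting only two magnetic resonance peaks of a calcium binder misses calcium held in a third, probably protein-bound, form. A human ELISA can likewise miss high native gastrin in mice, possibly through weak recognition.

That omission misleads only when the neglected form belongs in the answer. This kit may well overlook mouse gastrin, but the question concerns the human peptide, calibrated in the appropriate serum. Conclude that the injected peptide is below 50 pmol/L at two hours. Report it as such, from the ordinary curve and duplicates, with no need for hypergastrinaemic control mice or a second assay.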